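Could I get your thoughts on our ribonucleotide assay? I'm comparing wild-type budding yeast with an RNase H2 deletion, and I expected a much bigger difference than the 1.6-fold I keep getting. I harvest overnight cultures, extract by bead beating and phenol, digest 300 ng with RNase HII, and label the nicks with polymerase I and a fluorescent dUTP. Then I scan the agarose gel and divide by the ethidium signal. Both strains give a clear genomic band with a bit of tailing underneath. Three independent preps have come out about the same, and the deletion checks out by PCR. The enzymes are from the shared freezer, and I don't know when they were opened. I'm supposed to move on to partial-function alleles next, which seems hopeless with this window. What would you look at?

My best bet is that background nicks are squeezing your window. Bead beating damages DNA, and polymerase I labels those nicks just as it labels RNase HII cuts. A clear band on a native gel doesn't exclude this, because nicked duplexes still run large.

Split each existing prep into reactions with and without RNase HII, and include no-polymerase and no-DNA controls with the full amount of dUTP. If either control glows at the genomic position, suspect the label. Some dye-dUTP stocks (CF680R and some Atto680 batches) contain fluorescent impurities that run with genomic DNA and shrink fold differences. Unless both controls are essentially blank, pass every stopped reaction through a P30 gel-filtration spin column before loading.

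If those controls are blank but the undigested lanes are nearly as bright as the digested wild type, background nicks are the problem. Switch to Zymolyase spheroplasts, gentle lysis and wide-bore tips, with no vortexing. Compare strains after subtracting each sample's undigested signal. If background stays high, block existing nicks with polymerase and dideoxynucleotides, then clean up thoroughly before digestion.

If RNase HII adds little even to the deletion DNA, suspect the enzyme. Titrate a fresh tube until the signal plateaus. DNA treated with a nicking enzyme such as Nt.BspQI will test the polymerase separately. Keep labeling short and identical, starting around 30 minutes at 16°C, and check that signal rises proportionally in mixtures of nicked and untreated DNA.

I'd also harvest in mid-log phase, since overnight cultures vary in growth state and dead cell content. If you use RNase A, do that step in about 0.5 M NaCl, because in low salt it can cut at embedded ribonucleotides and shift your real signal into the undigested control.

Before starting the alleles, mix deletion and wild-type DNA to give 0, 25, 50 and 100% deletion, and see what you can resolve. If the window remains narrow, treat DNA with 0.3 M KOH for two hours at 55°C and run an alkaline gel, which needs neither enzyme. A pol2-M644G background also increases ribonucleotide incorporation and can make partial defects easier to see.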